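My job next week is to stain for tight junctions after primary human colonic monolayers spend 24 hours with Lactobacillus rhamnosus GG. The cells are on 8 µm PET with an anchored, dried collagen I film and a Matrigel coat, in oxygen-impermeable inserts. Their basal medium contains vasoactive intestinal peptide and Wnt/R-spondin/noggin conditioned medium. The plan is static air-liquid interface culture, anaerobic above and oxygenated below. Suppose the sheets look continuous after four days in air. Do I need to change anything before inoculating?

A good appearance in air won't settle this, so I should think about when these cultures fail. Colonic sheets on Matrigel-coated 0.4 µm PET also look fine at that stage. They then develop damaged patches under anaerobic gas, and most of their cells die or detach within a day of meeting this very probiotic.

What are mine growing on? They already have 8 µm PET with anchored collagen beneath the Matrigel, which is the support that keeps the sheet intact through this exposure. My 24 hours fits within its protection. Withdrawing growth factors would reduce viability, but my medium supplies them, and I'll keep it that way. There is nothing to rebuild.

I'll plug the inserts inside the anaerobic chamber and move them back to the normal incubator with the basal side oxygenated. For the inoculum, 1,000 colony-forming units in 100 µL is workable. Matching inserts without bacteria will give me the reference for junction staining. I'm going ahead as planned and fixing the cells after one day.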